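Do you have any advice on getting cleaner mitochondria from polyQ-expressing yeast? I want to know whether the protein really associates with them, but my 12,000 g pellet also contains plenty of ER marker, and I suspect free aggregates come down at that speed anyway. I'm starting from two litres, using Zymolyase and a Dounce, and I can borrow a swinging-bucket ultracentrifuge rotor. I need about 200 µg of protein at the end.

Use a sucrose step gradient to reduce ER, then flotation, because free aggregates can sediment with mitochondria but shouldn't float.

Dounce gently, clear twice at 3,000 g, and pellet at 12,000 g. Layer onto 15/23/32/60% sucrose in 10 mM MOPS pH 7.2, 1 mM EDTA, spin at 134,000 g for an hour at 4°C, and collect the 32/60% interface. Adjust to about 60% sucrose, overlay with 55% and 32% (all w/v), and float overnight at the same speed. Two litres should comfortably leave 200 µg.

Blot fractions for polyQ, Por1 and Dpm1, expecting some residual ER from contact sites. Include a filter trap, since aggregates stick in gel wells. As a control, process polyQ-free mitochondria mixed with mitochondria-depleted polyQ lysate to estimate binding after lysis.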